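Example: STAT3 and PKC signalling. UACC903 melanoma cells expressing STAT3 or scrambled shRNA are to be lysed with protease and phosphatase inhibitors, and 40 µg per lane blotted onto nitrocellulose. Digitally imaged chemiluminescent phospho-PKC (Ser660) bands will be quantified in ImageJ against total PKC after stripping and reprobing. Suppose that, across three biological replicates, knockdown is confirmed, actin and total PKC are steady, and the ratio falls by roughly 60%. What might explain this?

I first want to know whether the measurement could produce this fall by itself. Stripping can remove protein from nitrocellulose, or leave some phospho-antibody behind. But control and knockdown lanes share the treatment, and a false 60% fall would need a roughly 2.5-fold distortion between them, three times over. With total PKC and actin steady, the change lies in the phospho signal, which was recorded before stripping. Leftover antibody would tend to pull the ratios together, so I can set stripping aside.

Next I wonder whether the antibodies see the same proteins. Ser660 is the numbering for PKC βII, and the common antibody recognises the equivalent site in several isoforms. Losing one isoform that the total antibody misses could look like dephosphorylation. That isoform would have to supply at least 60% of the phospho signal, which is possible but less likely if the antibodies have matching coverage and the bands align. Their specifications should tell me.

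Then I consider what the site does. Ser660 lies in the hydrophobic motif, which is phosphorylated as PKC matures. That process depends on mTORC2 and on PDK1 phosphorylating the activation loop, and it is opposed by the phosphatase PHLPP. The signal therefore reports primed, competent enzyme more than acute activation. Unprimed PKC is often degraded faster, though a partial priming defect need not visibly reduce the total.

My reading is that STAT3 knockdown really lowers the phosphorylated fraction of PKC. Since STAT3 is a transcription factor, the likeliest explanation is that it sustains part of the priming machinery, with PDK1 a good first candidate and reduced mTORC2 activity or increased PHLPP as alternatives. I would blot for PDK1 and PKC activation-loop phosphorylation, then test whether restoring PDK1 or hairpin-resistant STAT3 recovers the Ser660 signal.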